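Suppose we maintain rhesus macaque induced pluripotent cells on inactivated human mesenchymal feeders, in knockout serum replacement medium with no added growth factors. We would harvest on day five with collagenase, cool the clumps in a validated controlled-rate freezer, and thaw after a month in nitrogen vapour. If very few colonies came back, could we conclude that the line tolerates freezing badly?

Best answer: Most people would question the cooling rate, but your validated freezer covers that.

You would, however, be judging a material by one procedure borrowed from another setting. When a procedure suits its new surroundings poorly, its losses look like a defect in the material. Clump freezing comes from other culture systems, so you might label a usable line as fragile.

Human pluripotent cells grown your way recover more colonies from Accutase single cells than from collagenase clumps, even without ROCK inhibitor, possibly because there are more units to found colonies and DMSO reaches them more evenly. Added bFGF also reduces their recovery. For macaque cells, both effects are only suspicions.

To find out, freeze matched wells as clumps and as strained Accutase single cells, one well per vial. Thaw each into triplicate wells of fresh mesenchymal feeders without bFGF. Around day 12, compare undifferentiated, alkaline phosphatase-positive colonies per harvested well. If the harvest is at fault, the single cells should yield more.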